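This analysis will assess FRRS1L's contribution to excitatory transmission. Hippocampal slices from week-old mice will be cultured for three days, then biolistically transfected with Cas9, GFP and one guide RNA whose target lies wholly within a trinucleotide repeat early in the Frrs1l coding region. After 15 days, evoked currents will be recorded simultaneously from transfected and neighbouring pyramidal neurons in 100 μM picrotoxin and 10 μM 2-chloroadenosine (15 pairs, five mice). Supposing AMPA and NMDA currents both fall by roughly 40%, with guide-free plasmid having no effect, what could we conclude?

Your interpretation depends on the guide singling out Frrs1l. A 20-base target lying wholly within a trinucleotide repeat is only about seven copies of a triplet, and such tracts occur at many places in the mouse genome, including coding and regulatory regions of neuronal genes. Any with a suitable adjacent PAM is a perfect target, and near matches add more. Over 15 days of Cas9 expression, cutting at many loci is likely. Disruption of other genes, or the response to numerous DNA breaks, could readily reduce synaptic currents by 40%.

The guide-free plasmid controls for bombardment and for Cas9 and GFP expression, but it makes no targeted breaks, so it cannot address this. Neither can the untransfected neighbours. The parallel fall in AMPA and NMDA currents offers no reassurance either. FRRS1L is chiefly associated with AMPA receptor biogenesis, and although its loss could affect both currents, fewer synapses on a damaged neuron would look the same.

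You could conclude that Cas9 with this guide reduces excitatory transmission onto transfected neurons, but you could not attribute that to FRRS1L loss. I would replace it with two independent guides against unique coding sequence, confirm that they disrupt FRRS1L, and test rescue with guide-resistant Frrs1l. A high-fidelity Cas9 would not fix the present guide, because it cannot distinguish identical targets. If the unique guides reproduce the deficit and re-expression restores the currents, you would have good evidence that FRRS1L supports excitatory transmission.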